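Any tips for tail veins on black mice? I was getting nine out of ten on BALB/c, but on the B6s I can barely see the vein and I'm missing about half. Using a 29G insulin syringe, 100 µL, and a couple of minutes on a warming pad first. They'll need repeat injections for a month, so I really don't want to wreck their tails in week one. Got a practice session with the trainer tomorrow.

Better warming and lighting will probably get you most of the way back, since pigment hides the vein and two minutes on a pad barely dilates it. Your needle and volume are fine.

Try 5 to 10 minutes in a warming box at about 37 °C, watching for overheating, or dip the tail in 40 °C water for 30 to 60 seconds. Inject promptly, because it cools fast. Wipe with alcohol and shine a bright LED from the side or underneath. The veins run along each side, so roll the tail a quarter turn and hold it taut over your finger.

Go in bevel up, almost parallel, just 2 to 3 mm, with a fresh needle for each mouse. Don't rely on flashback. The plunger should move easily, so stop at once if you feel resistance or see a white bleb.

To preserve the tails, start about a third of the way up from the tip, work toward the base, and alternate sides between sessions. Limit yourself to two or three attempts, and press for 30 seconds afterward.

Tomorrow, practice with saline and ask the trainer to watch your depth, since going too deep is easy when you can't see. If you're still below eight out of ten, try an illuminated restrainer and have the trainer cover the first study doses.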